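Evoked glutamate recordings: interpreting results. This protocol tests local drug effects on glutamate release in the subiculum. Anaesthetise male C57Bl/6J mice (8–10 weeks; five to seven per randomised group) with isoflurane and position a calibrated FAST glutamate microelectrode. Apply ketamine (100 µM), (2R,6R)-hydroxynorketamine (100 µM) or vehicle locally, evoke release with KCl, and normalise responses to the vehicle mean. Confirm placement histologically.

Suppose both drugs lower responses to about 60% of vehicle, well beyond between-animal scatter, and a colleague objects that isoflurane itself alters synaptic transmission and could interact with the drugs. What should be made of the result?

The vehicle animals are under isoflurane too. The anaesthetic does dampen excitatory transmission, but whatever it does to evoked release on its own is already contained in the vehicle mean to which the responses are normalised. If it reduced every response by a quarter, for example, the drug-to-vehicle ratio would be unchanged.

For isoflurane alone to produce a 40% fall, both drug groups would have to be consistently more deeply anaesthetised than the controls. Randomised animals on the same regimen have no reason to be. Systemic ketamine could deepen anaesthesia, but local application delivers far too little: even a full microlitre at 100 µM contains only about 24 ng, roughly a hundred thousand times less than an anaesthetic dose for a mouse. Chance differences in depth contribute to the between-animal scatter, which the effect clearly exceeds.

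A true interaction would not cancel in the same way, since isoflurane and ketamine both affect NMDA receptors, and background activity can influence how strongly a drug acts. However, that would still be a real effect of the drug in this preparation, because adding the drug is what separates the groups. Local KCl also depolarises terminals directly, making the response less dependent on the ongoing network activity that anaesthesia suppresses. The objection would bear on a claim that the reduction is the same in awake mice, but this protocol asks only whether locally applied drug changes evoked release under the recording conditions.

The result should be accepted. Report that local ketamine and (2R,6R)-hydroxynorketamine, each applied at 100 µM, reduced KCl-evoked glutamate release in the subiculum of isoflurane-anaesthetised male mice by about 40% relative to vehicle. Give confidence intervals with the animal as the unit of analysis, and state the isoflurane concentration in the methods as usual.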